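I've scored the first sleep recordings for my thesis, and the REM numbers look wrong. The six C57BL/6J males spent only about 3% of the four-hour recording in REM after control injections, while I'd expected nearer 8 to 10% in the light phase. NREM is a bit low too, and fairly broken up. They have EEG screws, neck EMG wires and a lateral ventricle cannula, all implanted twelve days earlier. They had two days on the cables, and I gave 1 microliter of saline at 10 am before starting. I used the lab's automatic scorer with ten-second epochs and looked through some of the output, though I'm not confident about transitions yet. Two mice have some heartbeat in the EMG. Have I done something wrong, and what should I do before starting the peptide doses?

Probably nothing serious. Low REM with broken NREM most likely means the mice were still adjusting to the cables and injection. Two days of tethering is short, and handling for a ventricular injection can suppress REM for an hour or two, which is much of your recording. Your 8 to 10% expectation fits undisturbed mice, and both the recovery time and volume are reasonable.

Check the scoring first, since that needs no new recordings. Heartbeat in the EMG can hide atonia, making REM look like wake, so see whether those two mice have the lowest values. Hand score an hour or two from one of them and from a clean mouse, ideally with an experienced colleague. Look at the ends of NREM bouts, where REM shows regular 6 to 9 Hz theta, little delta and a flat EMG between heartbeats. If the scorer misses these, adjust its EMG threshold for each mouse or correct them manually. Give mixed epochs to whichever state fills most of them.

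Then plot REM by hour. Very little early on, followed by recovery, points to the injection. Low values throughout suggest the tether or room, so check that the commutator turns freely, the mice can curl up in their nests, and nobody is coming in.

Before the peptide, give them at least a week on the cables, with daily handling and mock injections for the last four or five days. Record an undisturbed 24 hours, then repeat the saline at the same time, infusing over one to two minutes and recording for at least six hours. Compare matching clock hours. If only saline days remain poor, use fresh sterile solution and infuse through a line connected beforehand. If a mouse also loses weight or has an inflamed implant, ask the vet to look.

You're ready when two saline sessions agree and approach baseline after the first hour or so. Counterbalance the doses with saline, two or three days apart.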